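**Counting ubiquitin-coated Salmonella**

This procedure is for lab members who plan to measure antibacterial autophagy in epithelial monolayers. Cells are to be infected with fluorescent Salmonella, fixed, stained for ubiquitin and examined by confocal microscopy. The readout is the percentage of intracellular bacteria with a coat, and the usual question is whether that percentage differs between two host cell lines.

Confirm that you can see a positive control in each cell line before calling any bacterium uncoated. Direct counting misses coats that blend into the cytosol. One group has described this for Legionella vacuoles in U937 cells, while others obtain clear staining, so treat it as something to check with Salmonella.

1. Stain intact cells about an hour after wild-type infection, when a minority of bacteria should be coated. This tests visibility.
2. Include uninfected and secondary-only coverslips to distinguish normal ubiquitin staining from detection background.
3. Hold acquisition settings constant and avoid saturation, which erases contrast.
4. Revise blocking or imaging if the secondary-only coverslip is bright, because that light does not come from the ubiquitin antibody.
5. Recheck antibody, permeabilization and infection if coats are absent from dim cells, where there is little to hide them.
6. Consider staining isolated bacteria and vacuoles if primary-dependent background obscures the control. Process all samples equally, since recovery may be selective.
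7. Compare the lines only when coated and bare bacteria are distinguishable in both, and use intact monolayers whenever they meet that standard.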